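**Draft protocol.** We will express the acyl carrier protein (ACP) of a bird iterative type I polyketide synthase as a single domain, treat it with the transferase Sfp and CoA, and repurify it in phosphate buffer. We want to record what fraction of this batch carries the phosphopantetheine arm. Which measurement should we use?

**Comments.** A domain removed from its assembly may engage partners poorly, much as the scaffold gephyrin fails to retain collybistin when reduced to trimers in plain buffer. Indeed, an excised ACP can load normally yet give no product with its own ketosynthase, possibly through losing its tether, so condensation assays should include *E. coli* holo-ACP.

Your ACP may share that weakness, but you are counting a covalent modification, whose mass is the same whether or not the ketosynthase accepts the carrier. The ordinary measurement suffices.

1. Desalt an aliquot and record its intact mass spectrum.
2. Identify the apo form and the holo form, 340 Da heavier.
3. Estimate the holo fraction from their relative signals.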